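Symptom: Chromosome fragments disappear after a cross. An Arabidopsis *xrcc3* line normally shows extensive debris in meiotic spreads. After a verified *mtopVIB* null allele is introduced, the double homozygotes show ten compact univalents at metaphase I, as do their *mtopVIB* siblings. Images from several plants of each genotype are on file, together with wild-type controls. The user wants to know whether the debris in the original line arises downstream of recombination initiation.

Likely cause: MTOPVIB works with SPO11 to make programmed meiotic double-strand breaks. Without it, XRCC3 has no such breaks to repair, and the chromosomes remain whole.

Compact univalents deserve suspicion when the added mutation, such as *dmc1*, still allows breaks to form. Unrepaired pieces can then stay in place, probably through sister cohesion, and a claim of repair has to wait for anaphase II. The null allele in this cross removes the breaks themselves, so the usual reading of the metaphase I images holds.

Action:

1. Classify each well-spread cell as fragmented or unfragmented, and record univalents and bivalents.
2. Divide fragmented cells by cells scored for each plant.
3. Compare the double with both single mutants, treating plants as replicates.
4. If the double matches *mtopVIB*, conclude that the debris requires recombination initiation.

State that fragmentation was prevented, without claiming that repair recovered. Expect poor fertility, because univalents segregate at random even when undamaged. The images already on file are sufficient for this question.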